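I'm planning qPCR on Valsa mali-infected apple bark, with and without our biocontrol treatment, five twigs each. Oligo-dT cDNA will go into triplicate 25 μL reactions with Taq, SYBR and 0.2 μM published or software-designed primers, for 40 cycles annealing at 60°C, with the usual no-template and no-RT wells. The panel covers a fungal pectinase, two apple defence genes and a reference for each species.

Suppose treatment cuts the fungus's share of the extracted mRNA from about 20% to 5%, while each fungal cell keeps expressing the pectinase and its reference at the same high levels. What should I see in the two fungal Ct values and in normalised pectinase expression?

Going from 20% to 5% means fourfold less fungal template, so at equal cDNA input both fungal Ct values should rise by about two cycles. Could primer dimers or off-target products blur that, since SYBR reports them too? They would have to rival the intended product near threshold, which mainly happens with scarce targets. These transcripts are highly expressed, and even at 5% they should cross well before dimers matter. Your no-template wells will show any dimers, and a melt curve can confirm single products. So expect both Ct values about two cycles later, ΔCt unchanged, and pectinase expression normalised to the fungal reference at about 1 relative to untreated twigs.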